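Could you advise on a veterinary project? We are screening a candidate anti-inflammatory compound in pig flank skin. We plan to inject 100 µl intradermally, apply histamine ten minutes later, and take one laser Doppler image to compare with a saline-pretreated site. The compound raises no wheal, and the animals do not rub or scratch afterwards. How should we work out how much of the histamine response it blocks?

An injection can increase skin perfusion substantially while producing no itch or wheal. In human forearms, 100 µl of saline yields around 3 cm² of flare, and including 1 mg furosemide adds 3–4 cm², about doubling it. If your compound also dilates vessels, its flare could hide real inhibition in your single image.

Those numbers cannot be carried over to pigs or your compound, and even the human findings are inconsistent across labs. Begin by checking your own injections without histamine.

Place compound and equal-volume saline on opposite flanks, ideally at two doses. Image about 25 cm² beforehand and once a minute for ten minutes. At each site, measure the connected area around the needle mark that exceeds the baseline pixel mean by more than two standard deviations. Subtract saline from compound within each animal.

Keep these unchallenged sites in the main experiment and image them alongside the challenged pair. Subtract the unchallenged difference from the challenged difference. A negative result suggests inhibition, although overlapping flares may not combine linearly. If your formulation's pH differs from saline's, include a matched vehicle too.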